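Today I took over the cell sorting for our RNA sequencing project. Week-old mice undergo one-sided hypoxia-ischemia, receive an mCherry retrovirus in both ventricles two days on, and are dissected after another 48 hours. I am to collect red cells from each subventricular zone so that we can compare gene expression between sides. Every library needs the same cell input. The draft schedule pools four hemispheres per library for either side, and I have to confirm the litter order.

Four and four assumes equal yields, and I doubt I will get them. Talk of a regenerative response makes the injured side sound rich in cells, but that expansion concerns the rare stem cells. My vector needs cells in division when it arrives, chiefly progenitors, and those are what the insult kills. I should prepare for fewer red cells there.

Before ordering, I will sort a few pups one hemisphere at a time, with hypoxia-only shams alongside. Injured yield divided by contralateral yield gives R. If four contralateral hemispheres fill a library, the injured pool needs 4/R, so an R of 0.25 would call for sixteen. My expectation rests on a small amount of rat evidence, which makes this mouse check essential. Counting sections from spare pups will show whether dissociation adds its own losses.

The same issue follows me into the analysis. Equal library inputs will hide the smaller starting population. Stronger astrocyte transcripts could just mean that other progenitors were missing when we injected, so I will report cells recovered per hemisphere with the expression results.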